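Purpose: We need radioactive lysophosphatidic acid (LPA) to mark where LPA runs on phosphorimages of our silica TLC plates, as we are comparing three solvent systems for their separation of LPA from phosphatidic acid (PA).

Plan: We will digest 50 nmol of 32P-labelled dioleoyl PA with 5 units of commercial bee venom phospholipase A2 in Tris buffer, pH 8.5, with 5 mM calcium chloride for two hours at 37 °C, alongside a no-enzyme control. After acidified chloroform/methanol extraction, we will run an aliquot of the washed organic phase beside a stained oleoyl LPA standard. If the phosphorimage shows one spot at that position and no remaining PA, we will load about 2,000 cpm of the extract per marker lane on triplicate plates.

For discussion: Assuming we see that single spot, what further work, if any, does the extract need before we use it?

The phosphorimager will see only molecules that carry our 32P, and phospholipase A2 leaves that phosphate on the glycerol backbone. The digest will contain as much oleic acid as LPA, but the fatty acid is unlabelled and cannot give a spot. There will also be at most 50 nmol of it in the whole preparation, so the share in each marker lane is unlikely to distort migration.

The labelled compounds that could mislead us are few. Leftover PA would matter most, and the no-enzyme lane shows us where it runs and whether it has gone. Free phosphate and glycerophosphate should mostly leave in the aqueous phase and wash, and any appreciable remainder would show at or near the origin. Some other lipid could in principle run with LPA in the checking solvent, but we are giving one defined substrate to an enzyme that removes the sn-2 chain. An enzyme-dependent product that keeps its phosphate, extracts into chloroform and matches oleoyl LPA has no likely alternative identity. Since both starting chains are oleoyl, there is no chain mismatch with the standard either, and the expected 1-acyl product is already the more stable positional isomer.

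Carryover from the reaction gives us little more to worry about. Calcium can make acidic lipids streak, but the acidified extraction and wash should remove it along with the Tris, and a clean spot beside the standard would show that it is not causing trouble. Most of the enzyme should stay at the interface or in the aqueous phase, and any trace that follows the lipid has no PA left to digest in the extract. Incomplete recovery does not matter, because we are loading by counts and need only a position.

If we see that single spot, we can be confident that the extract needs no further work. We should use it as it is, at about 2,000 cpm per marker lane, and run the triplicate plates in the three solvent systems.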